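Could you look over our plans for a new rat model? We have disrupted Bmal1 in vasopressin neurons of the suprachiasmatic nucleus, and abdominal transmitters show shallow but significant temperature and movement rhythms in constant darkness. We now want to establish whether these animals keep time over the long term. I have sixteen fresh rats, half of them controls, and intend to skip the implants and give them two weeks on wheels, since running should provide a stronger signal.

Keep the implants and double the recording time. Mice with the corresponding deletion tend to hold a weak home-cage rhythm, yet their wheel rhythm mostly disappears after 10–20 days in the dark. Your experiment could end just before a similar collapse. The mouse evidence is inconsistent across laboratories and may not carry over to rats, so test it as follows.

1. Record running, movement and temperature together for 28 days in darkness.
2. If you can add animals, run both genotypes without wheels in parallel.
3. Compute each rat's chi-square periodogram separately for the first and last ten days. Report the proportion rhythmic by window and readout, and date any loss from the actograms.
4. Verify that controls pass both windows and that mutants keep using their wheels.

Failure confined to running points to an output defect. Failure of every readout only in wheel cages implicates wheel access, whereas failure under both housing conditions implicates prolonged darkness.

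For a period shift in a robust rhythm, either assay would probably serve. Your claim about persistence must specify the assay and the days.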